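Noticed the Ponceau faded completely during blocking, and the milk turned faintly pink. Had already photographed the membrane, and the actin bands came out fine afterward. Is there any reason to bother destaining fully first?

No, there's no need to destain fully. Ponceau binds reversibly and comes off during blocking, so pink milk is normal, and your actin bands show that the blot worked. Keep photographing first, then give it a quick rinse in water or TBST and block. If the milk turns noticeably pink, just use fresh for the primary.

The main exception is fluorescent detection, where Ponceau residue can raise the background. For that, wash it out thoroughly before blocking or use a total protein stain made for fluorescence.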